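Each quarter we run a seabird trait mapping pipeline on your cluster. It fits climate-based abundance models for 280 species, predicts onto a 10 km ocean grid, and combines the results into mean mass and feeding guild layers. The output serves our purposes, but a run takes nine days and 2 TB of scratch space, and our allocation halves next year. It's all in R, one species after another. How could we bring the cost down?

The biggest saving is probably to stop refitting every quarter. Save the fitted models, predict from the new climate layers, and refit annually or when a species gains substantial data. Running species in parallel shortens the wait, but only saves allocation if you are currently reserving cores that sit idle.

First, profile five or so varied species, recording time and disk use for fitting, prediction and combining. Compare requested cores and memory with actual use (seff does this on Slurm). If serial R is holding a whole node, shrinking the request could meet the cut by itself. A job array with one species per task, one core each and about 25% memory headroom is a good starting point.

For scratch, keep running totals of abundance, abundance times mass, and abundance per guild, then divide at the end. This gives the same weighted means and proportions while letting you delete each species' prediction once added. Give each parallel batch its own totals to avoid write collisions. Clear raster temporary files between species too, and write compressed 32-bit GeoTIFFs. A global 10 km layer is only a few tens of megabytes, so 2 TB suggests accumulated intermediates or many replicates.

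If prediction dominates the time, prepare the climate matrix once and predict only to ocean cells within each species' generously buffered range. If fitting dominates and must stay quarterly, reuse tuning settings and trim replicates, or for GAMs try mgcv::bam with discrete = TRUE.

You could also try overlaying seasonal range maps with every species weighted equally. This costs very little and can match modelled weights when abundance is unrelated to the traits. Huge flocks of a few seabird species may break that assumption, and you would lose year-to-year change, so drop the models only if the overlay predicts held-out survey values as well for every layer you need.

Check the revised pipeline against last quarter's output before switching. Keep a 20 km grid as the fallback, since it cuts prediction and storage roughly fourfold but loses coastal detail.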